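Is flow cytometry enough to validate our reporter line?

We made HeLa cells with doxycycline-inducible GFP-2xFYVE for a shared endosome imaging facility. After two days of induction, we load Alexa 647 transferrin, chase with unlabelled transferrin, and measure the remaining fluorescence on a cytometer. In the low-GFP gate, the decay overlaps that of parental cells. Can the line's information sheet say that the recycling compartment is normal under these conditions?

That claim needs imaging, because your cytometer cannot tell which compartments the transferrin passed through.

Expressed 2xFYVE sequesters PI3P, which early endosomes need to supply the pericentriolar Rab11a compartment. As with Vps34 inhibition, that compartment can vanish while release continues at its usual rate, apparently straight from early endosomes. Your low-GFP gate is no guarantee, since central transferrin accumulation can also be lost at lower expression.

1. Plate the reporter cells alongside parental cells. Include GFP alone and the non-binding double C215S probe, all with the same doxycycline treatment. These controls should keep their central cluster.
2. Load transferrin for 45 minutes, fix, and stain Rab11a and γ-tubulin. Stain Rab5 on parallel coverslips. Seeing where Rab11a and transferrin sit is the decisive test.
3. Acquire full confocal stacks. The compartment lies under the nucleus in roughly a fifth of normal cells.
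4. Define a juxtanuclear zone as a 90-degree sector facing the centrosome and extending half a nuclear diameter. Define a subnuclear zone, and call the remainder peripheral. Divide each zone's background-corrected Rab11a signal by the cell total. Expect roughly half to be juxtanuclear normally.
5. Calculate three-dimensional Manders overlap as the fraction of transferrin intensity in Rab11a-positive voxels, and repeat for Rab5. Plot the overlaps and zone fractions against GFP intensity to see whether any range matches the controls. Affected cells show peripheral Rab11a, with transferrin in enlarged endosomes carrying Rab5 and probe.
6. Confirm PI3P dependence by giving parental cells 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should disperse, returning within about 30 minutes of washout. Wortmannin and LY294002 may not disperse it.

The inhibitor effect occurs in HeLa cells, but the probe evidence is mainly qualitative and comes from Balb 3T3 fibroblasts. Let your own images determine what the sheet says.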